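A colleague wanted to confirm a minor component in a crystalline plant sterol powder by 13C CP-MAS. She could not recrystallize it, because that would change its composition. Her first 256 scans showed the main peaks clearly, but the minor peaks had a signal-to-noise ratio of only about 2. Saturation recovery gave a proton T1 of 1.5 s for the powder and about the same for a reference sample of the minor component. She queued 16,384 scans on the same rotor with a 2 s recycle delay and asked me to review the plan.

A hasty review would blame the faint peaks on slow relaxation and send her off to treat a sample that needs no treatment. That diagnosis belongs to crystals whose proton T1 runs to hundreds or thousands of seconds, so that a night yields very few scans. For those, dry ball-milling with about 1.6 mol% anhydrous CuCl2 at 30 Hz for 30 minutes can bring T1 down to around a second, with diffraction before and after to check the form.

Her T1 is already 1.5 s, and the minor component relaxes just as quickly. Its peaks are weak because there is little of it. Copper and milling would save little time while contaminating the powder and risking a change of form.

Her plan is sound. The best sensitivity per hour comes at a delay near 1.3 × T1, which is about 2 s. The run will take roughly nine hours, and 64 times as many scans should improve signal-to-noise eightfold, to about 16. She should run it as queued.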